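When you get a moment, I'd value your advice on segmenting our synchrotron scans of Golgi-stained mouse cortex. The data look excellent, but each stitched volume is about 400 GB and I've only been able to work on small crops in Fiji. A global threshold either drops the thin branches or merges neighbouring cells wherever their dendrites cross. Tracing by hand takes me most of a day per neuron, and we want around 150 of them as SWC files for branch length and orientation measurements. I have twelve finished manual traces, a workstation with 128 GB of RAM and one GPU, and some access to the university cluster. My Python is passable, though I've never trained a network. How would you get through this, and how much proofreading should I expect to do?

I'd work on one crop per neuron, using a 3D network to find dendrites and semi-automatic tracing to assign them to cells. Even good segmentation merges touching branches.

Convert the volumes to chunked OME-Zarr, mark somata on a downsampled copy in BigDataViewer, and extract boxes about 500 µm across, extended for apical dendrites. Keep voxel sizes and offsets so lengths and orientation to the pia survive.

First try SNT in Fiji with a tubeness filter, where you click endpoints and it finds the path. If that takes under two hours per neuron, just carry on.

Otherwise, train nnU-Net, which configures itself and takes roughly a day per fold on a GPU. Turn eight traces into masks with SNT's fill tool and cut out 20 to 30 small blocks. Label every neurite in them, or the network learns that untraced dendrites are background. Predict on the cluster, then trace on the probability maps in SNT and export SWCs. If training stalls, ilastik is an easier substitute, though weaker on faint branches.

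Budget one to two hours of proofreading per neuron, mostly at crossings and thin tips, or roughly four to eight weeks in total. Check that estimate, and your length and orientation errors, on the four held-out neurons, and flag arbors cut off by the sample edge.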